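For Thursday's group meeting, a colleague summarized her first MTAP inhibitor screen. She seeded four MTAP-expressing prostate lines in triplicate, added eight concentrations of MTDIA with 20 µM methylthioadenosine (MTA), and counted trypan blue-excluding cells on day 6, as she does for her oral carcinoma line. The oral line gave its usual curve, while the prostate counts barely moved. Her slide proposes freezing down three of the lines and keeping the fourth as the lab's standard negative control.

**Review:** The counting is sound, but the experiment ended too soon to support either proposal. Its duration came from a line already known to respond quickly. Prostate cells, which produce large amounts of polyamines, can show nothing at six days and yet be inhibited at nanomolar doses by twelve. Good triplicates and a normal oral carcinoma curve would look the same in either case. Adopting a slow responder as our negative control would also carry the error into later projects.

The slide should read, "Response is unresolved at day 6 with 20 µM MTA." All four lines should stay in culture for the following experiment.

1. Above all, continue treatment through day 12 at the earliest.
2. Titrate MTDIA widely from approximately 1 nM in three media containing 0, 10 or 20 µM MTA, each with a control that receives no MTDIA. She was right to supplement, because cellular MTA disperses into the medium, but the amount added can shift the IC50 by orders of magnitude.
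3. Supply fresh medium with both compounds at 48-hour intervals.
4. At four-day intervals, count a small portion and put the remaining cells into bigger dishes, so that the controls never stall.
5. Scale the totals from days 4, 8 and 12 to account for discarded cells. Express each as a fraction of its own MTA control, and take the dose at 0.5 as the absolute IC50.
6. Tabulate IC50s by day and MTA concentration. Repeat contradictory values, which are a particular risk around day 8, and carry on if they have not leveled off. The evidence for 12 days is narrow, and her lines could take longer.

An optional blot near day 4 could show whether MTAP rises under treatment. That might explain a delay, although causation has not been shown. Whatever the blot shows, a line should be shelved or made our negative control only after remaining unresponsive from start to finish.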